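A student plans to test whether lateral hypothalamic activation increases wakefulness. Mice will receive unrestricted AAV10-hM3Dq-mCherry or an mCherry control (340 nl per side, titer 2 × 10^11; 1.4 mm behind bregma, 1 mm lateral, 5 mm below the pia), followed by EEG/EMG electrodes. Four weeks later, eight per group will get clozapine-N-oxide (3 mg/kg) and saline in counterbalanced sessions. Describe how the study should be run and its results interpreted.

The injected fluid carries virus beyond the needle tip, so spread to the wake-promoting tuberomammillary neurons deserves consideration. A volume of 340 nl corresponds to a sphere of about 0.43 mm radius, or roughly 0.7 mm if confined to extracellular space. The histamine neurons lie about 1 mm further back and mostly more ventrally. At this modest titer, roughly 7 × 10^7 genomes per side if expressed per millilitre, expression should thin considerably before reaching them. Explaining sustained waking would require substantial transduction there, whereas scattered cells beside a densely transduced lateral hypothalamus are more likely. Some expression in the adjoining zona incerta is more plausible and should be mapped.

Clozapine-N-oxide also has actions beyond its intended one, because some converts to clozapine, which can alter sleep. At 3 mg/kg this effect should be small beside strong hypothalamic activation. The mCherry mice receive the same drug, surgery and fluorescent protein, while saline sessions account for the brief arousal caused by handling.

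Finally, the unrestricted vector will activate sleep-promoting MCH neurons alongside orexin and wake-promoting GABAergic and glutamatergic neurons. Cancellation would require the sleep-promoting cells to offset these powerful arousal populations, which is unlikely.

The study can proceed as planned. Virus should be infused slowly, with the needle left in place for several minutes. After habituation to cables and handling, injections should be given at a fixed time early in the light phase, several days apart, with at least six hours of EEG/EMG scored and recording continued through recovery sleep. Histology should map mCherry, including the posterior hypothalamus. The key comparison is the drug-minus-saline change between groups. The expected result is several hours of increased wakefulness, delayed sleep onset and reduced NREM and REM sleep in hM3Dq mice only. This would show that activating the lateral hypothalamic region is sufficient to promote waking, without identifying the responsible cell type or establishing its necessity.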